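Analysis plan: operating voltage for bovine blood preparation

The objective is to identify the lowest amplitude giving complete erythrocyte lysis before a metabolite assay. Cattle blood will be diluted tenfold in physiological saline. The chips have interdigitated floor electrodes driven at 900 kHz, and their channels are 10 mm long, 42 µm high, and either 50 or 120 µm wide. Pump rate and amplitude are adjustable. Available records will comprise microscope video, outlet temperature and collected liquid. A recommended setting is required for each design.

Thresholds will be estimated only from continuously flowing samples, as a function of speed. Stopped-flow footage will be excluded because negative dielectrophoresis shelters resting cells at the weak-field electrode centres, which can inflate or hide the threshold.

Mean speed will be calculated as flow rate/(width × height), starting at 1.5 mm/s. Once flow is steady and intact cells are exiting, we will apply the highest amplitude and compare inlet and outlet video after several transit times, each equal to length/speed.

A run will pass if cells continue entering, no moving cells leave, none accumulate on the array, and cells reappear after switch-off. Cells previously stuck to walls will be ignored. Runs will be brief, and those approaching 50 °C will be rejected for possible thermal lysis.

Amplitude will fall in 1 V steps, with cooling between runs, until survivors emerge. The lowest passing value will be tabulated at several speeds for each width, since wider channels may clear only at slower speeds. Because video can miss rare survivors, effluent counts will verify each recommendation.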